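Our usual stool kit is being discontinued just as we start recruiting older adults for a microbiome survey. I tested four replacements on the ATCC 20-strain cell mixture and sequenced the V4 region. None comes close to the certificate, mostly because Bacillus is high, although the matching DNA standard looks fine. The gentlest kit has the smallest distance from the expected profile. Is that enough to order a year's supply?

Ordering now could commit you to the kit that is worst at opening tough cells. This mixture can produce about fivefold too much Bacillus under good protocols, so weak lysis could look like accuracy. Your DNA result is reassuring about the later steps, but cannot separate a bad kit from an unusual cell preparation.

Get an independent supplier's whole-cell mock, preferably with gut organisms. Put both products through all four kits in duplicate, adding blanks and separate split samples from three participants.

Weight the stated cell fractions by 16S copy number and normalize them. Then examine genus-level fold errors and Bray-Curtis dissimilarity. If the kits land within roughly threefold on the new mock while all severely overshoot ATCC's Bacillus, document that and drop ATCC from the scoring.

Buy on the new mock's results, clean blanks and workload, once you see that samples group clearly by participant. Little is known about variation among lots, so try another and measure Bacillus by qPCR if you can.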